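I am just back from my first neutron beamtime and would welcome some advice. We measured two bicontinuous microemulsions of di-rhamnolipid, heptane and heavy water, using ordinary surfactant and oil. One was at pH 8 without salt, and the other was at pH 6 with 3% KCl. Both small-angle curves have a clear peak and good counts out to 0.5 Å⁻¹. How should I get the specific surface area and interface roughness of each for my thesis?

Be prepared for the salt-free sample to yield neither number. Deprotonated di-rhamnolipid can produce a shoulder across the entire high-q range, leaving no Porod region. Its origin is unsettled, so do not assign it without contrast variation. Even without a shoulder, sugar headgroups can bias area upward and roughness downward.

Start with Teubner–Strey peak fits, and make the period d and correlation length ξ your main results. Pin down each background independently, subtract it, and try I = Kq⁻⁴exp(−q²t²). Now graph q⁴exp(q²t²)I against q. If no reasonable background or roughness t flattens it beyond the peak, reject the fit and resist narrowing the window.

Calculate S/V = πφ(1−φ)K/Q, using Q = ∫q²I dq and φ = oil/(oil + water) by volume. Then see whether (d/2)(S/V)/[φ(1−φ)] lies near 6–7. Values around 8–10 point to an exaggerated area.

For a curve that flattens, quote apparent S/V and t. Otherwise, leave both out and give 14φ(1−φ)/d as a model-dependent area. Your pH 6 sample is a useful diagnostic control, but its area cannot stand in for the other's.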